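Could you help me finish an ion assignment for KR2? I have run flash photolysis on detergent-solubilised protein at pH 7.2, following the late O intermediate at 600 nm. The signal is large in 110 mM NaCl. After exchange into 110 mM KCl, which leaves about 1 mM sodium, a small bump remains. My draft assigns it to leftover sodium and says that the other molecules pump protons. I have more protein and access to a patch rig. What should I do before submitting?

The most valuable addition is a potassium-free sample with the same leftover sodium. KR2 pumps potassium weakly, so your exchange introduced a candidate substrate. At neutral pH, 1 mM sodium alone gives barely any O, making potassium the likelier source of your bump, even if published rate constants make sodium look sufficient.

1. Prepare 110 mM NaCl, 1 mM NaCl plus 110 mM KCl, and 1 mM NaCl plus 110 mM N-methyl-D-glucamine (NMG) chloride. NMG is bulky and is not transported. Match pH, ionic strength, protein concentration and flash energy.
2. Subtract the O amplitude in NMG from that in KCl, and assign any excess to potassium. Check that it grows as potassium replaces NMG at fixed sodium.
3. Confirm transport by whole-cell voltage clamp. Vary the cations in the pipette, because an outward pump draws from inside. If currents are tiny, add trafficking signals at both termini.
4. Fit the light-off decay with two exponentials and calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂) from their amplitudes and time constants. Below saturation, more substrate should raise the stationary current and shorten τ.
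5. Vary intracellular pH from 6 to 9 at low sodium, using a known proton pump as a positive control. An unchanged stationary current argues against proton pumping, although very high proton affinity remains possible. Current lost at acidic external pH without slower kinetics may reflect inactivation.
6. Compare spectra with flash-induced currents at matching sodium and pH, weighting each decay component by its charge, Aτ.

Meanwhile, remove the proton claim. O amplitude can change without a change in transport, so missing O cannot establish it.

The evidence for the potassium assignment is limited, and laboratories' results are mixed. Let your matched buffers and titration decide whether it holds for your preparation.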